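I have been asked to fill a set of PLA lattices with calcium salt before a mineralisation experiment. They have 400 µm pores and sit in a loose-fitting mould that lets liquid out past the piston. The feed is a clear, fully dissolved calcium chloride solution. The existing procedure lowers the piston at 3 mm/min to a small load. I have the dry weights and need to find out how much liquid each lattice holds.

Does that slow stroke matter? It would with a concentrated ceramic slurry in a draining mould, where water probably escapes first and leaves a paste too stiff to enter the pores. That job would call for about 100–200 mm/min. My calcium is dissolved, however, so it travels with the water. Whatever leaks past the piston leaves the remaining solution just as runny as before, and there are no particles to pack together. I will keep 3 mm/min, press to the usual load, weigh each lattice promptly and subtract its dry weight.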